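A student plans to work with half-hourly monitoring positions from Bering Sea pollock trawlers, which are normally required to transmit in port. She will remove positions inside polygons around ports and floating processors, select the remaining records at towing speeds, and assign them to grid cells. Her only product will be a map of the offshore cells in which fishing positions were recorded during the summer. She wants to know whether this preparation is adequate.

Question 1. When does relying on port polygons cause trouble with tracks like these?

It causes trouble when the polygons are used to count or time trips. In this fishery, roughly one trip in eight can have no in-port record at one end, probably chiefly because of breaks in transmission. A call that goes undetected joins two trips, so the count falls and the apparent duration can more than double. An analyst who needs those quantities should look for hidden calls using distance from port, speed and time between records.

Question 2. Could an undetected call change this student's result in that way?

No. Her only product is a map of recorded offshore fishing positions, and trip boundaries never enter it. Suppose a trawler fishes, delivers without leaving a harbor record, and goes out again. Its offshore positions have the same coordinates and speeds whether they are labeled as one trip or two, so they land in the same cells. That holds whatever the reason for the absent harbor record. Her polygons have just one job, which is to remove positions in port that might otherwise be mistaken for slow fishing activity.

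Question 3. How should she make the map?

She should follow her original plan. First, she selects the summer records and removes duplicates and invalid coordinates. Second, she overlays the port and processor polygons and discards positions inside them. Third, she keeps records in the towing speed range appropriate to these vessels. Fourth, she assigns each retained position to a grid cell and shades the offshore cells that contain any. Her caption should state the season, cell size and speed range.

Matching landing receipts, inferring calls and estimating travel to the dock would add work without moving a single mapped position. She should mask the ports with polygons and draw the map.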